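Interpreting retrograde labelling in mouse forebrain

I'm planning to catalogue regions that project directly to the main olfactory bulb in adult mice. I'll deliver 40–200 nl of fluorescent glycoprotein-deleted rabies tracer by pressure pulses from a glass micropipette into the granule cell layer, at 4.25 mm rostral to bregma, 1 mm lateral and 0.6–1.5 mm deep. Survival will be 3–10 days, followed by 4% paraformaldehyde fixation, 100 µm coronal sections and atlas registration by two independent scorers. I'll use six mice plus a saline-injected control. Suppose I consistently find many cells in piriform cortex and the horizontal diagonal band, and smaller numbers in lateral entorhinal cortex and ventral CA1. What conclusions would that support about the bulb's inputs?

Glycoprotein-deleted rabies carrying its normal coat enters axon terminals and travels back to their cell bodies. With no glycoprotein supplied in the tissue, it cannot cross further synapses, so even ten days of survival should not label second-order inputs. Fixation and sectioning can reduce the counts, but will not create filled neurons in distant regions. The main question is therefore where the virus was taken up.

Pressure delivery could carry some into the accessory olfactory bulb, which lies dorsally at the back of the main bulb. A volume of 40 to 200 nl corresponds to a sphere roughly 0.2 to 0.35 mm in radius, or up to about 0.6 mm if confined to extracellular space, although large virions move less freely than fluid. The largest injections could approach the accessory bulb, but explaining CA1 labelling this way would require substantial spill in every animal, including those given small volumes. It should also label the medial and posteromedial cortical amygdala, which are prominent accessory bulb inputs. The observed pattern is instead characteristic of the main bulb, making this explanation unlikely.

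Spread into the anterior olfactory nucleus deserves similar consideration because it receives ventral CA1 input. However, it lies mainly caudal and ventral to this site, and reflux tends to run up the pipette track. The bulb is also a terminal destination, with few passing fibres bound elsewhere. Routine inspection of the injection sites is enough to address both kinds of spill.

The results would support direct projections to the main olfactory bulb from piriform cortex and the horizontal diagonal band, with sparser direct projections from lateral entorhinal cortex and ventral CA1. The counts describe relative labelling, which depends partly on viral uptake, and do not measure synaptic strength or identify the recipient cell types. Unlabelled regions cannot be excluded as inputs.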